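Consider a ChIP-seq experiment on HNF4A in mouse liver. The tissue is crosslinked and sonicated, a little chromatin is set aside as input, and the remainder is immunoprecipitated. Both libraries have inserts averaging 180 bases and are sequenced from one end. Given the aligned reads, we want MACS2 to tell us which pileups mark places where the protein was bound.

Unbound fragments land roughly at random, so MACS2 treats coverage as Poisson with mean λ = max(genome-wide rate, local rates). The genome-wide rate is reads × fragment length / effective genome size.

Local rates come from the ChIP's surrounding 10 kb unless input replaces that source. Hence, wherever input underestimates ChIP background, λ can fall and noise can become significant.

To isolate this possible effect, fix `--nomodel --extsize 180` and call with and without input. Real binding predicts summits above their flanks and motif enrichment, so keep the input only if any peaks it adds generally show both.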